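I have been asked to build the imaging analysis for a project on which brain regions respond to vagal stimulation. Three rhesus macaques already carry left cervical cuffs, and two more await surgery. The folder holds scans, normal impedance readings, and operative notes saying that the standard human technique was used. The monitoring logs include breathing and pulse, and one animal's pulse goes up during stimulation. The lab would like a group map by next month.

A macaque's sympathetic trunk can hug the vagus or share its epineurium, so a conventionally placed cuff may stimulate both. My map could therefore mix two inputs, whatever the impedances say.

The upcoming surgeries are my best chance to prevent that. I will ask the surgeon to trace the trunk throughout the exposure under magnification, open any shared covering without harming fascicles, and keep the trunk outside all coils.

For every animal, I need a test under propofol with unassisted breathing. That means 30-second biphasic trains at 30 Hz and 100 µs per phase, rising from 0.2 mA, between rests of at least 30 seconds. Brief trains could miss the delayed response. I want breathing repeatedly down by more than a fifth, with the pulse barely changed.

That rising pulse suggests sympathetic capture, though support for this sign is slim. I will hold those scans aside and discuss inspection, reseating, and retesting with the veterinarian. Even the animals that pass may have sympathetic fibers within the vagus, so I cannot label the map purely vagal.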